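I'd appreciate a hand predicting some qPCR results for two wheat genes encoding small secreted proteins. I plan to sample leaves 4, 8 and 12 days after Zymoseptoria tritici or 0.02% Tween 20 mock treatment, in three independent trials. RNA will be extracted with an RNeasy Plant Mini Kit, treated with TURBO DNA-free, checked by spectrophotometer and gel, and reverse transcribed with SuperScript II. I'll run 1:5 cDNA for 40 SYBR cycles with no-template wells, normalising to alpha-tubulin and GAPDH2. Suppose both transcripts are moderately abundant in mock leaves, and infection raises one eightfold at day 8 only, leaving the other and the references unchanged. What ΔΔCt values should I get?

For each sample, ΔCt is the target Ct minus the mean Ct of alpha-tubulin and GAPDH2, and ΔΔCt is the infected ΔCt minus that of the mock from the same day. With doubling in every cycle, eight times as much template crosses the threshold three cycles earlier.

Residual genomic DNA could add signal to both treatments and compress that difference, and no-template wells would not reveal it. However, it would have to contribute about as much signal as the mock cDNA to reduce eightfold to 4.5-fold, a loss of roughly 0.8 cycle. After column purification and DNase treatment, that is implausible for moderately abundant transcripts. At an illustrative 1% of the mock signal, the measured change would be 7.9-fold, an error of about 0.01 cycle. A no-reverse-transcriptase reaction can confirm that the background is negligible.

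Fungal RNA could also dilute wheat RNA as infection advances, but this would delay the wheat targets and references equally. It therefore cancels, given wheat-specific primers.

The induced gene should give ΔΔCt values of about 0 at day 4, −3 at day 8 and 0 at day 12, corresponding to relative expression of 1, 8 and 1. The other gene should give about 0 on all three days, corresponding to relative expression of 1. Scatter of a few tenths of a cycle would be ordinary, and an amplification efficiency of 90% would move the day 8 value only to about −3.2.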